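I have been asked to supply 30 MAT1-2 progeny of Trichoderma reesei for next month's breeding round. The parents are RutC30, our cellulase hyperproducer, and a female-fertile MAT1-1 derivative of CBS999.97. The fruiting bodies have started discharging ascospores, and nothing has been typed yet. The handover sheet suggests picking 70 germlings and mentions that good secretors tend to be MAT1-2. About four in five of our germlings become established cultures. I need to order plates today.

The 70 must come from doubling 30 and adding a few spares. That assumes 1:1 segregation, so I should first consider the parents. RutC30 went through repeated mutagenesis and has rearranged chromosomes. I will only ever type spores that germinate and survive purification, and if some meiotic products die, alleles linked to the cause become scarce. Picking at random cannot bring them back.

What I need most is the MAT1-2 fraction, p, among unselected viable progeny of these parents. The planning value for this pair is about 0.27, with a lower confidence limit near 0.22. So 70 germlings would give me 56 cultures and only about 15 of the right type.

Does the remark about good secretors help? No, because that is enrichment over a low baseline. MAT1-2 can be commoner among high secretors than among poor ones and still be a minority in both groups.

On average I would have to type 30/0.27, or about 111 isolates, but that leaves me short about half the time. For roughly 95% assurance I want the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5, with k = 30. That gives 142, or 176 at p = 0.22. I will take the cautious figure and divide by our establishment rate of 0.8, which means picking 220 germlings.

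I must not add a bias of my own by favouring fast growers. I will spread about 30 ascospores per plate on water agar, where stray conidia barely develop, incubate at 30°C for at least 48 hours, and take every germling from each plate I use. Spare ascospores can go in the freezer.

Finally, I will type against fertile testers of both mating types and compare my fraction and its binomial interval with 0.27. That value rests on little evidence, and spore death from rearrangements is only a plausible explanation. If our partner turns out to be a different derivative, I will type a pilot of 50–100 isolates and recalculate.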